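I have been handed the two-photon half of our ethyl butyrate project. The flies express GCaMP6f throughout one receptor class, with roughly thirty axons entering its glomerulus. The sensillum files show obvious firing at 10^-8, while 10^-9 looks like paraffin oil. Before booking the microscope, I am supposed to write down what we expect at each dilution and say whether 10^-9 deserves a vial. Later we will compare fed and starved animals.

My first impulse is to write "nothing" beside 10^-9, but those files only put a ceiling on the response. One extra spike disappears in a neuron's spontaneous firing, whereas the microscope collects it from thirty axons on every puff. Averaging our few recordings samples far fewer cells than imaging several flies will.

I'll choose a plausible rate increase, Δr, from the confidence interval and dose-response curve. Suppose it is 2 Hz, with an 8 Hz baseline and a 0.5 s window. Poisson noise gives σ = √(8/0.5) = 4 Hz, so d′ = Δr√N/σ rises from 0.5 for one cell to about 2.7 for thirty. Shared fluctuations and optical noise will reduce that.

So I predict a small, detectable signal, and the vial stays. I'll measure whole-glomerulus ΔF/F, average repeats per fly, and require a response above oil that grows with dose. Direct evidence for this advantage is narrow, so I'll bracket the threshold on our rig.

For starvation, I'll need spike curves in both groups, because terminal calcium can shift independently of firing.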